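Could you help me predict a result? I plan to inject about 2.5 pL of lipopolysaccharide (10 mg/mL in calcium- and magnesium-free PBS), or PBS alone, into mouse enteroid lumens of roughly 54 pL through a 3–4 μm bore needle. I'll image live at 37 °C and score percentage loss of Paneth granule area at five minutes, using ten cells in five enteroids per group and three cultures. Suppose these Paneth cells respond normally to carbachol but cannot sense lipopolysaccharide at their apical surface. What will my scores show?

Your score responds to anything that shrinks the visible granule region, so the question is whether injection can do that without apical sensing.

The first candidate is the injection itself, since puncture or stretch could raise cytosolic calcium and release granules. However, 2.5 pL adds under 5% to the lumen's volume, or roughly 1.5% to its radius, and a 3–4 μm needle injures only a cell or two. The PBS likewise dilutes luminal calcium and magnesium by under 5%, leaving the basolateral supply untouched. To move your average substantially, a disturbance would have to discharge several Paneth cells away from the puncture. That is unlikely with such a gentle injection, and it would also appear in your PBS group.

The second is lipopolysaccharide reaching the basolateral surface. The lumen will contain roughly 0.44 mg/mL, but anything escaping along the needle track is rapidly diluted into a far larger volume of gel and medium. A false positive would need both substantial leakage and a fast basolateral secretory response, and carbachol responsiveness implies no such pathway, because it works through muscarinic receptors.

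Finally, slight movement or focus drift can change a traced outline. That should give small errors in both directions, far short of the obvious shrinkage of real degranulation.

I expect scores near zero in both groups at five minutes, with scatter of roughly several percentage points, some negative values, and no meaningful difference between lipopolysaccharide and PBS. An occasional cell beside the puncture may lose granules in either group. Adding carbachol to the bath afterwards should give clear granule loss, confirming that the injected enteroids could still secrete.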